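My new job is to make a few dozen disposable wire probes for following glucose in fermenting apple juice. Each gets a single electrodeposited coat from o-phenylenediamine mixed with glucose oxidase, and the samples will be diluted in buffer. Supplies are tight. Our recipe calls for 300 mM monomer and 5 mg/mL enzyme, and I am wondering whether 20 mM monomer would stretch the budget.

I should cut the enzyme first. With monomer at 300 mM, 1 mg/mL will probably preserve sensitivity. Diluting the monomer looks as though it favors enzyme capture, yet it can cost most of the glucose signal while the film still rejects ascorbate perfectly well. A barrier test would miss that loss. Since findings vary among labs, I will make several probes with each change and compare their glucose slopes with the full recipe. Then I will choose the lowest ascorbate-to-glucose current ratio at the concentrations in my diluted juice.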